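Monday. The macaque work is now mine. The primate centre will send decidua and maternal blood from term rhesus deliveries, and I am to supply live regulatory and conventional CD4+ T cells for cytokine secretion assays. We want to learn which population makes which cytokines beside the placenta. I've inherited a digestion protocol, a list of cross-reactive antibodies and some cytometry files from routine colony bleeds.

Ordinarily I'd sort CD25-high CD127-low cells, but in human decidua that sacrifices Tregs bearing CD127, and rhesus tissue might behave likewise. The human alternative is CD25-high CD26-low, ignoring CD127. Even in people it rests on few donors and labs disagree, so for macaques it's only a candidate.

My first task is to confirm that a CD26 clone recognises rhesus cells. Next I'll surface-label digests from several animals, fix them and identify Tregs by FOXP3 plus Helios. If a gate contains N cells, including T Tregs out of A in the whole CD4+ population, purity is T/N and recovery is T/A. I'll adopt CD26 if it balances these better than CD127, then recheck both sorted products. Blood keeps its CD25/CD127 gates.

For conventional cells, I want everything CD25-low/intermediate, with a margin below the Tregs. I won't split off PD-1-high cells as regulatory. The human FOXP3-negative ones look like interferon-gamma-expressing effectors, so omitting them could understate the very cytokine output I'm measuring.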